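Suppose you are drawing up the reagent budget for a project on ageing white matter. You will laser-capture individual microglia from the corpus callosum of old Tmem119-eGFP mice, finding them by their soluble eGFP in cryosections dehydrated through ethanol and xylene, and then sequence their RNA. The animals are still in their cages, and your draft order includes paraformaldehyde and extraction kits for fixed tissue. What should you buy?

Hold that order, since fixation generally lowers RNA yield and quality. Bright cortical CX3CR1-eGFP microglia stay identifiable after dehydration without it, with section RNA integrity numbers (RIN) above 8. You perfuse with RNase-free PBS, then 20% sucrose, soak overnight in 30% sucrose, and freeze in −40 °C isopentane. My own hunch is that sucrose helps hold the signal. Your line and region differ, so fully dehydrate and dry sections from one mouse, looking for clear cells and a RIN around 8 or better. Budget for sucrose and that pilot, and buy fixative only if the cells are invisible.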